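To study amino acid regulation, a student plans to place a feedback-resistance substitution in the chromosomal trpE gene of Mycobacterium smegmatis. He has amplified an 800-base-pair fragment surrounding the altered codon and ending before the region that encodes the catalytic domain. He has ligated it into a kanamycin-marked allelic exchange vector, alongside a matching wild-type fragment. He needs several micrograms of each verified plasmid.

Question 1. Begin by checking whether the plasmid can make an active enzyme in E. coli. Can it, and which host should receive the ligation?

It cannot, so he should use DH5α as usual. The fragment lacks the catalytic domain. Even if stray transcription crossed it, no product could consume chorismate or make anthranilate. The substitution affects metabolism only after recombination places it within a complete gene.

Question 2. When would the same substitution justify a different route?

It would do so in full-length trpE expressed constitutively, for example from hsp60 on a multicopy shuttle plasmid. Such variants can be unrecoverable in DH5α although the wild type clones, and neither rich medium nor an absent partner subunit guarantees protection. Toxicity is the likely explanation, though the evidence is slight. Those ligations are best electroporated directly into the mycobacterium and verified from amplicons. Doing that here would probably yield nothing, because an exchange vector must undergo rare recombination and a ligation supplies very little correct DNA.

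Question 3. What should he do at the bench?

He should transform DH5α with both ligations and a vector-only control, allow recovery, and plate on LB with kanamycin overnight. Next he should test several colonies by PCR across a cloning junction, taking more if the control shows substantial background. He should miniprep the positives, check their restriction patterns, and sequence the whole fragment to confirm that only the intended codon differs. A larger culture of each confirmed clone will provide the DNA for allelic exchange.

The two fragments should clone about equally well. If neither does, he should test the competent cells with intact plasmid and check the DNA ends and ligase.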